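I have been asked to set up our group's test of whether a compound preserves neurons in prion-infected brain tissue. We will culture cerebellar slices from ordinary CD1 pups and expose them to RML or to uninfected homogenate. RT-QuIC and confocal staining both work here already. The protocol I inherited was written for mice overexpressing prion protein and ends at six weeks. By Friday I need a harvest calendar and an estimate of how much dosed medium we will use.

My calendar has to reach the point where untreated tissue is damaged. Doubling the inherited six weeks would probably leave me two to three months short. Wild-type slices accumulate prions at about the pace of the living mouse, levelling off near week 11, and detectable degeneration waits until about week 20.

First, I will take my dates from neuronal loss in animals of the same genotype and prion strain. For CD1 with RML, that means harvesting on days 28, 56, 84, 112, 140 and 168. Day 168 will be the primary comparison, and the last two harvests get most of the slices.

Second, I need supplies for 24 weeks. Three 1 mL changes a week come to 72 mL per insert before overage. Healthy cultures can go the distance, but poor ones die partway, so I will cut a backup batch.

Third, I will locate our own plateau in untreated infected slices by fitting log10 seeding activity to y = M/(1 + exp(−k(t − h))). Here t is time, M is the maximum, k is the rate constant and h is the midpoint. The curve reaches 95% of M at h + ln(19)/k, and I will provisionally expect damage nine to ten weeks later. I will check protease-resistant prion protein too, since the measures can diverge late.

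Fourth, I will measure Rbfox3 and Syn1 stained area in confocal projections of the granule layer, averaging three fields per slice. Glial markers will not give me reliable advance notice.

Finally, I will judge the compound only if untreated infected slices fall below mocks of the same age. Overlap on days 84–112 is expected, while overlap at the end makes the experiment inconclusive.

Support for these dates is limited, and subtle loss could start sooner. Only our own pilot would justify stopping earlier, and another strain, region or species would need its own calendar.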